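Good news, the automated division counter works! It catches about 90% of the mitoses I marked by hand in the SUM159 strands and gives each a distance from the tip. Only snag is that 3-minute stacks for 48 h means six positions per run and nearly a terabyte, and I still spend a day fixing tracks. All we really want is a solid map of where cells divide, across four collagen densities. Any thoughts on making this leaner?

Drop the tracking. A division map only needs each mitosis and its distance from the tip, which your counter already provides. Divide those counts by the nuclei in each distance bin, so that crowded regions don't look more proliferative, and check that the missed 10% aren't concentrated at tips or in dense gels.

Then try imaging every 12 to 15 minutes, since mitosis usually lasts 30 to 60. Test this first by running the counter on every fourth or fifth frame of an existing movie and comparing with your hand marks, merging consecutive detections of the same division. If it holds up, you get roughly 24 to 30 positions, enough for all four densities in one run. Using 2 × 2 binning and only the 24 hours after strands form would cut storage another eightfold, provided detection survives.

If the counter needs closely spaced frames, I would switch to fixed gels stained for phospho-histone H3 and DAPI. You lose timing and need many more strands because mitoses are rare, but imaging is quick. A two-hour EdU pulse gives more events, but it maps S phase, and cells in strands can drift tipward during G2, so it may underestimate division at the tip. That drift may not occur in every line, so check either fixed map against your existing movies before relying on it.

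Whichever you use, aim for three independent runs, and record strand length, since shorter strands in dense collagen could mimic a shift toward the tip.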